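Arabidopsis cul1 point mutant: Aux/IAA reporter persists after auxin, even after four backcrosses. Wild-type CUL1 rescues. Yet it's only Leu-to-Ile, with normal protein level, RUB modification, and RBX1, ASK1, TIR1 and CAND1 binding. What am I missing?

My best bet is that the ligase assembles but works poorly. Your assays measure abundance and assembly at steady state, and none measures substrate recruitment, ubiquitin transfer or complex recycling. Leu-to-Ile can matter because isoleucine is beta-branched and can disturb packing in the helices that make up much of a cullin.

I would test these explanations, in order:

1. The complex captures Aux/IAA poorly. Even a conservative cullin substitution may weaken the receptor's binding to substrate while leaving assembly normal, though this is uncertain for CUL1. Treat mutant and wild-type seedlings with 50 µM MG132 for two hours, then add 5 µM IAA or solvent for 15 minutes. Immunoprecipitate TIR1, keeping IAA in the treated samples' buffers, and compare reporter recovered per TIR1. Match the reporter inputs, because the mutant's surplus could mask weak binding.

2. Ubiquitin transfer is impaired. A small structural shift could misposition RBX1, the E2 or RUB without disrupting binding. Treat seedlings as above, then enrich ubiquitin conjugates with N-ethylmaleimide present and blot for the reporter. Weak or short ladders despite normal recruitment justify comparing immunopurified SCF complexes in vitro, where a catalytic defect should persist at equal TIR1 input.

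3. Complexes cycle too slowly. Normal CAND1 binding doesn't establish normal F-box exchange, and a normal RUB ratio can hide slow addition and removal. Follow loss of modified CUL1 after MLN4924 to test removal. Normal activity in vitro with poor ubiquitination in seedlings would also point toward cycling.

4. The substitution isn't the causal lesion. Four backcrosses leave plenty of linked DNA, and rescue would also correct a second CUL1 lesion or altered splicing. Sequence the whole locus and cDNA. This moves up the list if the allele came from EMS, which rarely makes the transversion that Leu-to-Ile requires, or if your rescue overexpresses CUL1 and could be compensating for another gene.

The decisive experiment is to put wild-type and Leu-to-Ile CUL1, under the native promoter, into null heterozygotes, since homozygotes die as embryos. Compare several expression-matched lines in the homozygous null progeny. If the substitution rescues fully, sequence pooled mutant segregants to find the real lesion.

Meanwhile, measure reporter half-life with cycloheximide plus auxin over an hour to exclude increased synthesis, and check RGA degradation after gibberellin to see whether other SCFs are affected. Try both 20 and 28°C, since warmth can expose a subtle packing defect.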